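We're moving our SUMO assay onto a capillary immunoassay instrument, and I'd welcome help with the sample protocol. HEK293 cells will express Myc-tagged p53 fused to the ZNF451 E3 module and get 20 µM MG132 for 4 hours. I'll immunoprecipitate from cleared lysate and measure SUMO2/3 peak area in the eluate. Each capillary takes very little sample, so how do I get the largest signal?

Eluates of this fusion from cleared HEK293 lysates give less SUMO2/3 signal after that MG132 treatment, with no significant change in total fusion. The difference is already in the sample, so a new detector won't remove it. Experience with proteasome inhibitors is mixed across labs, however, so use your first run to check.

Prepare MG132 and vehicle cultures from one transfection. Extract each with both your usual buffer and hot SDS, since clearing an ordinary lysate discards any conjugates that have become insoluble. Dilute the SDS extracts until the antibody tolerates them, then immunoprecipitate with anti-Myc. Measure SUMO2/3 and Myc in every eluate within the instrument's linear range, including the high-molecular-weight species, and divide SUMO2/3 area by Myc area.

A higher ratio with MG132 means the drug should stay. A drop confined to your usual buffer means you should adopt hot SDS lysis. With a drop in both extracts, or no change, delete MG132 from the protocol.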